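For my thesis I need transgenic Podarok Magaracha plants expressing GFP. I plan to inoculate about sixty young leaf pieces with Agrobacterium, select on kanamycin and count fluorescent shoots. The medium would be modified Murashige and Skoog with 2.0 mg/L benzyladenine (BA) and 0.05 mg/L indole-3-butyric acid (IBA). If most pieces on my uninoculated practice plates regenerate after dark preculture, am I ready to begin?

Replace the IBA with 0.4 mg/L indole-3-acetic acid (IAA) before you begin. Practice plates cannot tell you what will regenerate under selection. Your recipe works well on untransformed leaves of this grape, but inoculated leaves on kanamycin make green-fluorescing callus and yield no transgenic plants. Turning up the IBA won't change that. With IAA you get the occasional transgenic shoot.

Pair the IAA with 2.5 mg/L BA in your basal medium. These amounts work, though they may not be the best possible. Carry both hormones from preculture to shoot formation, and introduce 50 mg/L kanamycin plus 150 mg/L timentin once co-cultivation is over. When a fluorescent shoot appears, keep it on its explant and elongate it in darkness, then root it.

Sixty pieces are also too few. Fluorescent shoots arise on a few percent of explants at best, and most fail to elongate, so your thesis should list confirmed plants separately from shoots. Multiply your stock cultures now, and inoculate when you can put several hundred pieces onto IAA plates.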